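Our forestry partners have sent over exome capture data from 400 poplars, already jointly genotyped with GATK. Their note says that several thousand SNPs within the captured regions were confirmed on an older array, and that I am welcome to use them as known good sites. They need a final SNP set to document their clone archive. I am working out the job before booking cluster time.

Good on an array doesn't guarantee good in capture reads, where paralogs can spoil mapping. Were I to trust every site, GATK's recalibration would treat those spoiled records as normal and relax its 99.9% threshold to preserve them, letting lookalike errors through.

I'll screen the array sites using this callset's values, rejecting any showing MQ under 40, QD under 2, FS over 60 or SOR over 3. Then I'll recalibrate all raw SNPs, taking training and truth solely from the screened list. The gain here is uncertain, so I'll verify clustering against our best-covered trees.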